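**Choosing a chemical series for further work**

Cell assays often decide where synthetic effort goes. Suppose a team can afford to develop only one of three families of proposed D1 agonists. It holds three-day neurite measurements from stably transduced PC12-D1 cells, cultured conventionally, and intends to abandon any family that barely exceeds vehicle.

That rule risks discarding active compounds. Stable PC12-D1 cells form neurites without treatment, probably in response to dopamine they release, which compresses every difference from vehicle. Before deciding, retest using cells propagated and seeded under receptor blockade with 10 µM haloperidol. Remove it thoroughly a day later, and keep dopamine depleted with 10 µM reserpine during 48–72 hours of compound or vehicle exposure. Subtract the reserpine-vehicle baseline, and check that 10 µM SKF81297 produces growth. This procedure rests on one line and is unvalidated for potency ranking, so rank active families in an independent assay.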